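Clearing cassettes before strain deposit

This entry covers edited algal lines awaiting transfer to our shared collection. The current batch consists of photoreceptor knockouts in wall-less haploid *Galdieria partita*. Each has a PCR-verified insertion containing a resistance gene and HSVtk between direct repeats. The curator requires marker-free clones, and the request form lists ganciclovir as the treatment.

Marker-free cells appear through rare recombination between the repeats, so recovery depends on suppressing everything else. Ganciclovir does this poorly in *Cyanidiococcus*, which needs 10 µg/mL 5-fluoro-2′-deoxyuridine instead. These lines are *G. partita*, where ganciclovir is effective, so proceed as requested.

1. Remove the selection antibiotic, because recombinants lose resistance.
2. Apply our usual ganciclovir dose to eliminate carriers, including wild-type and untreated controls to show specificity.
3. Clone the outgrowth, since survivors may differ.
4. Verify excision by flanking and cassette PCR and restored antibiotic sensitivity, because HSVtk mutants can also survive.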